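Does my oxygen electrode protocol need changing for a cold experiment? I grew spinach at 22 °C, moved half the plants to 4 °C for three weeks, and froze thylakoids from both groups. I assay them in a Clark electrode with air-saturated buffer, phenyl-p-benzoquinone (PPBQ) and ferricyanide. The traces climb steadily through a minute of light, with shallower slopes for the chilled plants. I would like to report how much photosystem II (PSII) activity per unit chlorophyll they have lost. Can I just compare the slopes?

Best answer: An oxygen electrode records production minus consumption, so its slope represents PSII activity only when little oxygen is being consumed in the light.

That condition fails in pine thylakoids. They take up oxygen under illumination even with PPBQ and ferricyanide present, and they do so more strongly after cold acclimation. Their traces can level off or fall, which exaggerates the apparent cold damage. For pine, you would bubble the assay to zero oxygen with nitrogen before and just after adding the sample.

Your thylakoids come from spinach, where that interference is slight and removing oxygen makes little difference. Your steadily rising traces fit this. Keep the air-saturated buffer and compare the slopes as follows.

1. Calibrate the electrode at the assay temperature, and use that temperature for both groups.
2. Fill the chamber with buffer containing your acceptors. Suitable concentrations are 250 µM PPBQ and 500 µM ferricyanide. Freeze-thawed thylakoids leak protons, so you need no uncoupler.
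3. Add the same amount of chlorophyll to every run, working in darkness, and seal the chamber without bubbles.
4. Record the dark drift, then illuminate for 60 seconds at the same intensity each time.
5. Fit an early linear stretch of the trace and subtract the drift.
6. Multiply the corrected slope in nmol/mL/min by the volume in mL and by 60, then divide by the chlorophyll in µg. This gives µmol O₂ per mg chlorophyll per hour.

Average repeat runs within each independent preparation, and then compare the groups. The percentage loss is 100 × (1 − chilled rate ÷ control rate), which you should report with its uncertainty. You can read the shallower slopes in the usual way, as lower PSII activity per unit chlorophyll in the chilled plants.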